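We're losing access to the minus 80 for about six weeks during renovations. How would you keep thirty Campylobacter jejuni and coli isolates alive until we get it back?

I'd borrow space in another minus 80 or vapour phase liquid nitrogen, since thirty vials fit in one box. Move them on dry ice, ideally with duplicates stored elsewhere. Make those from heavy suspensions of 24 to 48 hour growth in Brucella broth with 15 to 20% glycerol.

If nobody has room, there are two workable fallbacks:

- Keep the vials buried in dry ice in a vented, insulated chest in a ventilated room, topping up every two or three days.
- Refrigerate cultures grown in semisolid Brucella medium under microaerobic conditions and subculture weekly, accepting some risk of loss and genetic drift.

Avoid minus 20, where Campylobacter survives poorly. Check that your duplicates revive before the shutdown, while you can still remake them.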